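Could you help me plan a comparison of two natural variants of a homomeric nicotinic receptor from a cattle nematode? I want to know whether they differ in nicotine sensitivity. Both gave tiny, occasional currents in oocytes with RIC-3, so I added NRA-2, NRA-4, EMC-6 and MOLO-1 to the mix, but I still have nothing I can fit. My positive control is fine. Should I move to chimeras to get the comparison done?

Hold off on chimeras, because your mixture may be hiding a useful helper. Proteins that rescue a receptor individually can abolish its current together.

For each variant, compare RIC-3 alone with RIC-3 plus NRA-2, RIC-3 plus NRA-4, and RIC-3 plus EMC-6. Set MOLO-1 aside and keep your positive control. Inject 12.5 ng of each cRNA in 50 nL, balancing totals with unrelated cRNA. Test 12 to 15 oocytes per group with 100 µM acetylcholine on matching days, through day three at least.

The evidence favoring any one helper is limited, so confirm your winner in another batch. Accept a second helper only if the pair outdoes that winner, and try pairs if all singles fail. Then run nicotine curves using an identical recipe for both variants.

If currents remain too small, give both the large intracellular loop of a well-expressing relative, provided their differences lie outside it, and rescreen. Check the reciprocal swap against that relative. The loop alone can shift EC50 about twofold, so treat those sensitivities as approximate.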